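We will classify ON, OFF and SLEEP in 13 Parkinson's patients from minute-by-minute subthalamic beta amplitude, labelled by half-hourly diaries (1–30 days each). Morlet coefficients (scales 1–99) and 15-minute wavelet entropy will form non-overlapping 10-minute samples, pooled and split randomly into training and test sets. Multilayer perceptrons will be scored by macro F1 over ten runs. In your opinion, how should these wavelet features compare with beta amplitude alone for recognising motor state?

It helps to follow one minute of beta through your pipeline. As raw amplitude, it enters one ten-minute sample. After the Morlet transform, it also enters many neighbouring samples, because scales approaching 99 on minute-spaced data draw on several hours of signal. The 15-minute entropy crosses boundaries too. Your samples therefore share data even though their timestamps don't overlap.

Next, each diary entry labels three consecutive samples, and states often last hours. With an 80:20 random split, for example, about 96% of test samples would have a training sample from the same diary entry. The slowly varying coefficients act as a fingerprint of that stretch of recording, so the network can retrieve a neighbour's label. This affects nearly the whole test set and favours wavelets over raw amplitude, so it won't cancel in the comparison. Ten runs simply repeat it.

Pooling adds a further shortcut, since patients differ in beta level and state frequencies, and those with long recordings dominate. Both feature sets can exploit that, so it probably matters less to their ranking.

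I expect wavelets to give a clearly higher macro F1, possibly a near-perfect one, but much of that advantage is likely to be leakage. Longer context could really help, particularly for sleep, but this design cannot measure how much. Hold out whole days with gaps covering the widest wavelet, or whole patients for generalisation to new people, and include smoothed beta plus time of day as a baseline. Expect the advantage to shrink substantially.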